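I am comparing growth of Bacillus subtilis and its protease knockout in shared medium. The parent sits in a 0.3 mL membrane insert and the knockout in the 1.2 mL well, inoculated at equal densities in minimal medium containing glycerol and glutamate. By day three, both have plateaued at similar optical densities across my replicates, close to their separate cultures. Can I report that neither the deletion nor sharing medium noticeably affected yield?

Yes. Report the plateau densities with their variation, and name the medium.

Your volumes give 80% non-producers, which would matter if an essential nutrient came only through secreted protease. On protein, that proportion can halt both Bacillus strains, while reversing the compartments can rescue them. But your cells take up glutamate and glycerol directly, so neither strain depends on the enzyme, and the ordinary comparison holds.

Outcomes under enzyme dependence differ among labs and species. If you later move to protein, check several ratios and substrate levels through to plateau.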